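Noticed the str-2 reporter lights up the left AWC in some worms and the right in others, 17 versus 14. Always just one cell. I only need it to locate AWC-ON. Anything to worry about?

No, that's exactly what you should see. The two AWCs decide randomly during embryonic development which becomes AWC-ON, so str-2 turns on in one cell, on the left in about half the animals and on the right in the rest. Your 17 versus 14 fits that nicely.

Just take the labeled cell as AWC-ON in each worm. If you're imaging it, favor animals with that cell nearer the objective, since the signal will be sharper.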